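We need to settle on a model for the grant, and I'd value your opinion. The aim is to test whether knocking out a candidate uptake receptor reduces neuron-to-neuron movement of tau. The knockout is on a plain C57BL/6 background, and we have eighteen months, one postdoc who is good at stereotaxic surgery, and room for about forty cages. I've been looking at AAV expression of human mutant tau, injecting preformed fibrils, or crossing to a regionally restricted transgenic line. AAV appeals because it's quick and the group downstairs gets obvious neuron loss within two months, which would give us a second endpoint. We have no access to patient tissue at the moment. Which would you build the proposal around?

I'd build it around AAV, but at a dose that doesn't kill neurons. Dying cells release tau and remove your donors, so a knockout that altered survival could look like one that altered transfer. Degenerating terminals may also release vector, so that target neurons make human tau themselves. A GFP-only control can't exclude this, because its axons stay intact. Study degeneration in a separate high-dose cohort, and don't use that cohort to measure spread.

Use a GFP-2A-P301L human tau vector with a neuronal promoter, injected into one entorhinal cortex. Donors carry both proteins, while putative recipients have human tau without GFP. Amplify GFP with an antibody, and confirm by in situ hybridisation that recipients lack vector RNA.

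Pilot three doses, roughly 10^8 to 2 × 10^9 vg in 300 to 500 nl, collecting at four and eight weeks. Take the highest that spares neurons and their terminals (zinc staining shows the lateral perforant path), and check that it still gives countable recipients. Then compare knockouts with wild-type littermates at eight and twelve weeks. Budget for 12 per genotype per time point, refining that from the pilot. Count recipients per donor, blind, and check that donor numbers and expression match. Start heterozygote breeding now, since that will set your pace.

Fibrils are better if your hypothesis specifically concerns aggregate uptake, but recombinant ones seed poorly in mice with only endogenous tau, so I'd use them in a supporting uptake assay in cultured knockout neurons. I'd skip the transgenic cross, as breeding and ageing would overrun your eighteen months.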